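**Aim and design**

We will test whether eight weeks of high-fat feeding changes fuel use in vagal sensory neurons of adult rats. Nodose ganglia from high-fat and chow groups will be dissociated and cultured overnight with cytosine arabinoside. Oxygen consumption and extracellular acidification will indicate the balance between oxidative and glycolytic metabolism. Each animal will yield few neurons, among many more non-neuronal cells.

**Analysis**

Diet reaches the glia as well as the neurons, and could shift their metabolism without changing any cell count. Their abundance does not establish their contribution, however. In dorsal root ganglion cultures prepared this way, both rates are low once the neuronal minority is removed, presumably owing to the neurons' large size. We will determine whether nodose cultures share this behavior.

Sister wells from each diet will be washed repeatedly with medium shortly after plating to remove most neurons. They will be assayed the next day on the same plate as mixed wells, and all wells will be counted after NeuN and DAPI staining.

For each diet and readout, the non-neuronal share will be approximated as (W × Nm/Nw)/M, where W and M are washed and mixed rates, and Nw and Nm are the corresponding non-neuronal counts. Rates will be normalized to total nuclei for the diet comparison, with neuron proportions checked for similarity.

Where the share could account for a diet effect, we will report a mixed-culture result. Where it cannot, we will retain unpurified cultures for the neuronal analysis.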